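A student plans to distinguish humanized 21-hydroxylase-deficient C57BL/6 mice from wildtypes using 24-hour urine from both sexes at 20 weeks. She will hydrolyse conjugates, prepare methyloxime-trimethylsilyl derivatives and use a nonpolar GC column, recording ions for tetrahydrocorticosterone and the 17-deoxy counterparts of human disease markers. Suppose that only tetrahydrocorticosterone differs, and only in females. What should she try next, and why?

Model answer: Her targets were reached by analogy between species. An analogy of this kind includes only the reactions familiar from the original organism. Any additional chemistry moves material to other masses and retention times, where a targeted method is blind.

She has correctly allowed for progesterone replacing 17-hydroxyprogesterone, but has omitted the mouse's extensive steroid hydroxylation. She might wrongly infer that males are unaffected. Their tetrahydrocorticosterone says nothing about this: it is a particular fact of the line that even wildtype males have no detectable urinary level.

She should seek tetrahydroprogesterone carrying three extra hydroxyl groups, provisionally placed at 6, 11 and 16, which reaches roughly 1 to 2 mg/L in mutants of either sex. This calls for full scans, compared within each sex, without discarding peaks missing from human libraries. The calculated derivative mass is 683, with fragments expected at m/z 652 and 562. She must distinguish the peak from isomeric tetrahydrocortisol by its overall spectrum and retention index. She can then set sex-specific cutoffs and try them on fresh genotyped animals, keeping tetrahydrocorticosterone as supporting evidence in females.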